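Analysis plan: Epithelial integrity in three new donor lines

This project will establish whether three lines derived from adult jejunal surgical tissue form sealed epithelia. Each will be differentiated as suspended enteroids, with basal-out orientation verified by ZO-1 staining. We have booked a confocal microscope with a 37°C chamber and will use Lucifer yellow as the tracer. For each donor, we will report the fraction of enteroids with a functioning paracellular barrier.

Conventional scoring counts fluorescent lumens as failures, but this can condemn intact enteroids that actively secrete the tracer inward, probably via apical BCRP. Our primary measure will therefore be dye retention.

Because accumulation has limited support and is not seen consistently across laboratories, each donor will first undergo a loading time course, including a sample with the BCRP inhibitor Ko143. Lines that do not accumulate will be assessed by 4-kDa dextran exclusion, which can miss small defects.

The remaining lines will receive 100 µM Lucifer yellow until their signal stabilizes, provisionally for 30 minutes. Approximately 40 enteroids each will then be imaged across 90 minutes in calcium-containing dye solution. We define R as luminal over adjacent bath fluorescence and retention as R(t)/R(0), where zero marks completed loading.

A functioning barrier must load, maintain its signal and lose it sharply after 30 minutes in EDTA exceeding the medium's divalent cations. Each donor's untreated and EDTA distributions will fix its threshold. Nonloading enteroids, which are ambiguous, and thin-walled, stem-like ones will be tabulated separately.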